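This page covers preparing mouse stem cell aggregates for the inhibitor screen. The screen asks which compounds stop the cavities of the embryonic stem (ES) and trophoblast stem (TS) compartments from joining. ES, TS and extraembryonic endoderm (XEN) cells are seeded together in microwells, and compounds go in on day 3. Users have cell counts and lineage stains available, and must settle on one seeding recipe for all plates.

1. Begin with six ES, fourteen TS and five XEN cells per well. XEN outcompetes TS for ES, so about ten can enclose ES first. The separated compartments would then mimic blocked cavity fusion.
2. Vary XEN alone from four to ten, staining on days 1 and 3. Findings differ between labs, so verify the effect locally.
3. Reject doses that usually enclose ES by day 1, because sorting has largely stopped by then.
4. Screen at a dose giving touching ES and TS compartments inside one XEN coat, since fusion requires that contact.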